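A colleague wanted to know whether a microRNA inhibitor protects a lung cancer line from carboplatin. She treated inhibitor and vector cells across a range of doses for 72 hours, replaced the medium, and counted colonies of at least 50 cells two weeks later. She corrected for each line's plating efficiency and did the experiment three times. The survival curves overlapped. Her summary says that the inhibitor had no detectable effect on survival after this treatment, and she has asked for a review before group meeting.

Her conclusion is sound as written. A 72-hour carboplatin experiment deserves a second look when the measurement is a protein stain taken as soon as treatment ends. At that point, arrested cells that will later die may contribute to the signal, and a sensitive line can resemble a resistant one. Such data call for a longer assay before anyone claims that sensitivity is unchanged.

Here the measurement came two weeks after the drug was removed, and a cell counted only if it had gone on to found a colony. Cells that lingered for a few days and then died could not reach the 50-cell threshold. Delayed death is therefore already reflected in her curves, and adding a five-day protein stain would not make this statement about lasting survival any more secure.

She should present the surviving fractions in the usual way, with uncertainty calculated across the independent experiments. The slide should give the dose range, the 72-hour treatment and the two-week recovery. Her wording is already confined to the treatment she used, so it can go to the meeting.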